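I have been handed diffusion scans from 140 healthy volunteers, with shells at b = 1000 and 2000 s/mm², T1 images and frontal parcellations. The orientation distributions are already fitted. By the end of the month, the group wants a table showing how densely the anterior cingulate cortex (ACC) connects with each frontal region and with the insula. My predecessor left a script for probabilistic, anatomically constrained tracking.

I should picture the routes first. To reach the insula and ventrolateral prefrontal cortex, streamlines must cross the cingulum, forceps minor and anterior thalamic radiation. Those anterior–posterior bundles dominate the distributions, so even probabilistic streamlines get diverted. My table could show zeros where macaque tracing shows pathways.

I will run the script unchanged and inspect. If lateral routes are scarce and the intervening orientations point mostly front to back, I will outline that deep frontal white matter on a template, align everyone's voxels and orientations, and sample a few hundred shared directions. For each voxel and direction, I need the standard deviation of amplitude across volunteers. Then, within that region in native space, I compute F′ = F / SD, which favors weak but consistent orientations, and retrack with identical settings.

I want tracer-like trajectories and mainly insular and ventrolateral gains. Equal gains everywhere would suggest mere flattening. Support comes from one cohort, without human ground truth or testing on multi-tissue deconvolution, so I will hand over both tables.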